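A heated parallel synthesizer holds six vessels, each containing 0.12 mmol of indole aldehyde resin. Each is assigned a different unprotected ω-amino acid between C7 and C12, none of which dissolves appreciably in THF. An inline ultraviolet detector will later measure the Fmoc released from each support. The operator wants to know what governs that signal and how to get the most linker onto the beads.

Released Fmoc counts anchored amines. Each comes from a reduced imine, whose formation requires dissolved amine and releases water. Loading therefore depends on solubility and dehydration.

For solubility, use 20 equivalents of amino acid in 12.5 mL of 3:2 acetic acid/methanol. For dehydration, shake with 5 g of 3 Å molecular sieves per vessel (37 °C, 18 hours). Remove the sieves, then reduce with 30 equivalents of sodium cyanoborohydride, venting hydrogen and possible HCN into a hood.

Acid suggests trimethyl orthoformate, yet that loads roughly one third as much. This ratio is empirical and thinly supported, so check it in paired vessels.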